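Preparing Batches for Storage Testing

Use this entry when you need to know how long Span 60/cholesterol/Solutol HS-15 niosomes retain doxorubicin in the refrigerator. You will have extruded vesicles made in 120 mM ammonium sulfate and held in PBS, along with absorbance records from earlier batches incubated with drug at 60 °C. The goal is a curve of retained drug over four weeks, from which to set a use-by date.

A retention curve needs a well-loaded starting batch, so prepare a new one.

1. Load at room temperature. The 60 °C step comes from liposome practice and lowers entrapment here, apparently by running down the gradient. Support for this is modest, so heat one spare aliquot to check.
2. Replace the PBS with 0.1 M Tris, pH 9.0, shortly beforehand. This raises measured entrapment about twofold, probably because uncharged doxorubicin crosses more readily.
3. Combine vesicles 9:1 by volume with 1 mg/mL drug in saline, and protect from light. Assay at 15, 30 and 60 minutes to choose the loading time, since uptake can reverse.
4. Pellet at 4 °C and calculate the entrapped fraction as 1 − supernatant concentration/total concentration. Read both at 482 nm in 1:1 isopropanol and Tris so that the solvents match.
5. Run Tris-filled vesicles and drug alone in parallel, and check total recovery. Uptake without a gradient is considerable, and alkali can precipitate or degrade the drug.
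6. Wash into storage buffer, because leftover free drug would look like leakage. Assay immediately and weekly, reporting retention relative to day zero.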